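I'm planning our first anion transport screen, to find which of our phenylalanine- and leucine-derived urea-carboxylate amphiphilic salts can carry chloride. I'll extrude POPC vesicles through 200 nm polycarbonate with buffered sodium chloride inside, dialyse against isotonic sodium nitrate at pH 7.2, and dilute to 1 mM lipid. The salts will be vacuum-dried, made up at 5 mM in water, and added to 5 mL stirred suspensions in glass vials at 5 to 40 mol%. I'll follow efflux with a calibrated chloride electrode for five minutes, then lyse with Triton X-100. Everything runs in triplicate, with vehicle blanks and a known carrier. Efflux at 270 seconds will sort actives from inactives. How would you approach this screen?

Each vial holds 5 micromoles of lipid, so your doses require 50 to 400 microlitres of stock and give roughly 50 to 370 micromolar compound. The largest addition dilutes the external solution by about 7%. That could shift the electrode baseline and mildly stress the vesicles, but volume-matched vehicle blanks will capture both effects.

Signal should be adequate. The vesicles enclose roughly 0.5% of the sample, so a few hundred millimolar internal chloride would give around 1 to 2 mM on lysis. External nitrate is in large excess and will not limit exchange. A flat trace, though, means inactivity only if the compound reached the bilayer. Will it? These salts combine a urea that donates hydrogen bonds, a carboxylate that accepts them and a hydrophobic group, so at 5 mM in water they may aggregate even in a clear stock. If the aggregates disperse slowly, little compound may enter the membrane within 270 seconds. A real carrier would then look inactive while your blank and known carrier behaved perfectly. Larger doses of the same stock need not help. DMSO should weaken that association, although results with aqueous stocks are mixed across assays, so you need to check in your own.

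I would make one change: prepare 5 mM stocks in neat DMSO, add them directly to the stirred vesicles, and compare them with the water stocks on the same batch. Start at 100 microlitres, giving 10 mol% and about 2% DMSO, and increase the dose as far as matched solvent blanks remain free of leakage. Call no salt inactive from water alone.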